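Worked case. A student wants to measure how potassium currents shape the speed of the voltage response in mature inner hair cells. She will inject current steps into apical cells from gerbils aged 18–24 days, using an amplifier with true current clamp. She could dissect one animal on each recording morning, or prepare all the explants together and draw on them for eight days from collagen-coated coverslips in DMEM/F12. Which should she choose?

Distortion of fast voltage changes by the amplifier is the familiar worry, but true current clamp takes care of that.

The larger difference between the options is how long the cells go without their normal environment. Storage is harmless only if the property being measured persists unaided. Where ongoing activity sustains it, quiet cells can lose their specialisation while appearing perfectly usable.

Here the sustaining activity is a steady inward current through the transducer channels, most of which close in the millimolar calcium of culture medium. As the fast BK current fades, the slow delayed rectifier is left to oppose depolarisation. Later recordings would show responses that settle too slowly, and the student would underestimate how quickly a mature cell works. Resting potential might give her no warning.

She should therefore dissect each morning. Although these explants are recordable for at least eight days, ordinary medium leaves them without BK current by about day 5, and with about 100 pA of the immature inward rectifier I_K1 by day 8. If some tissue must be kept, she should raise its resting transducer current by buffering free calcium to an endolymph-like 40 µM, with roughly 2.2 mM HEDTA, checked in her own medium. This preserves more BK current, though not necessarily all, so she should compare it with that of fresh cells before pooling any results.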